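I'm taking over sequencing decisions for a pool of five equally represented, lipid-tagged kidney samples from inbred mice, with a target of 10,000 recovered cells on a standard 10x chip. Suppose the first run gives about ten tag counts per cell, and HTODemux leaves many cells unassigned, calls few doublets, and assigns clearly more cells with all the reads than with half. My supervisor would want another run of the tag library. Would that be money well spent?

Ten counts per cell is only about a tenth of the depth at which most callers start to perform well. Many cells would have too little evidence for any call.

I'd hesitate over extra reads if they were turning assigned singlets into doublets. HTODemux and GMM-Demux do that past an optimal depth with CellPlex on lung tumour cells, and I wouldn't assume kidney is immune. Then I'd look to demux_tags or deMULTIplex2 before spending anything. Here, though, doublets would be scarce and the last half of the reads would still be rescuing cells. That is a shortage of reads, and the ordinary fix applies.

First, I'll size the order. Reaching about 100 counts in each of 10,000 cells means a million tag counts, or roughly 900,000 more. I'll need more raw reads than that, since some will be duplicates or come from empty droplets. The best depth for this tissue could sit somewhat higher or lower, so 100 is my starting target.

Second, I'll resequence the existing tag library and count both runs together, so that a molecule seen twice is counted once. I'll keep the same list of cell barcodes.

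Third, I'll rerun HTODemux and tabulate singlets, doublets and unassigned cells. I expect most of the movement to be from unassigned to singlet, with some real doublets becoming visible too.

Fourth, I'll compare the doublets with loading, as genotypes can't separate these mice. The estimate is D × (1 − Σp²), where p is each sample's share. At 0.8% per 1,000 cells, D is 8%, and five equal shares give 8% × 0.8 = 6.4%. Real rates can be more than double the estimate, so a higher figure alone wouldn't alarm me.

On those first-run numbers, I'll tell my supervisor to book the second run.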